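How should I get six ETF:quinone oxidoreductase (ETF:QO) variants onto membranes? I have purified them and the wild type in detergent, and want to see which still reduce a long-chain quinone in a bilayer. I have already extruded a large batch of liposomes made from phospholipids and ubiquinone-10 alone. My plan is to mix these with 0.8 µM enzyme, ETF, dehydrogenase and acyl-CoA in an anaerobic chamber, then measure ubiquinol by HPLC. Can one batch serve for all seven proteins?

Yes, split the batch and add each protein directly. ETF:QO associates with preformed membranes spontaneously and can reduce the quinone in them.

The time to worry about that shortcut is when vesicles must hold a proton gradient to make ATP. From around 0.5 µM, ETF:QO added afterwards can impair ATP synthesis, probably by making the membrane leaky. It then needs to go in alongside the oxidase and ATP synthase, before detergent is removed. Your liposomes contain neither a pump nor a synthase, and ubiquinol formation requires no gradient, so seven separate reconstitutions are unnecessary.

Here is how I would run it.

1. Deoxygenate the liposomes, buffers and protein stocks so that the ubiquinol you make stays reduced.
2. Adjust all ETF:QO stocks to the same protein and detergent concentrations, so that each reaction receives the same carryover.
3. Add each enzyme to an equal portion of liposomes at your planned 0.8 µM, and give it several minutes to associate.
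4. Supply ETF and dehydrogenase, for which 4 µM each is a reasonable first try. Withdraw a zero-time sample, then add acyl-CoA.
5. Quench timed samples in cold acidified methanol, extract with hexane and analyze promptly, limiting exposure to air.
6. Quantify both forms against their own standards. The reduced fraction is ubiquinol divided by the sum of ubiquinol and ubiquinone.
7. Include one control without substrate and another with storage buffer in place of ETF:QO. Run the wild type in every session.

Compare the early, linear parts of the time courses. Nothing reoxidizes your quinone pool, so a slow variant may eventually reach the same endpoint as a fast one. If the wild type has plateaued by your first sample, sample sooner or lower the enzyme concentration for all seven, and check that the rate scales with the amount of ETF:QO.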